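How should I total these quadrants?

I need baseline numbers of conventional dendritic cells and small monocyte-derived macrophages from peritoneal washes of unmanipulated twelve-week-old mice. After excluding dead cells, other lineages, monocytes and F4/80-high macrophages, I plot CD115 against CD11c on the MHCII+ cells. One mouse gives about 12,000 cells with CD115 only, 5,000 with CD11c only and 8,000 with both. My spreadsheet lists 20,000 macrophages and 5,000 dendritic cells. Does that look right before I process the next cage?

Your 8,000 double-positive cells cannot all be booked as macrophages. That quadrant holds CCR2-dependent macrophages alongside cells that appear to be Flt3L-dependent dendritic cells. For now, you can only say that this mouse has 12,000 to 20,000 macrophages and 5,000 to 13,000 dendritic cells.

For the next cage, finish the surface stain on ice, fix, permeabilize and stain for RELMα. Do not spend the channel on CD64 or CD206, since neither cleanly divides this quadrant. Draw the threshold using a fluorescence-minus-one sample handled the same way. Some CD115-only cells should stain clearly, while CD11c-only cells should be essentially negative.

Add the RELMα+ double-positives to your macrophages and the negatives to your dendritic cells. If a quarter were positive, for illustration, your totals would become 14,000 and 11,000. Measure that fraction in every mouse. Also check the negatives for Ly6C, which suggests maturing monocytes.

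The evidence for this rule is modest and comes from resting animals. You can check it by asking whether the negative fraction shrinks without Flt3L.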